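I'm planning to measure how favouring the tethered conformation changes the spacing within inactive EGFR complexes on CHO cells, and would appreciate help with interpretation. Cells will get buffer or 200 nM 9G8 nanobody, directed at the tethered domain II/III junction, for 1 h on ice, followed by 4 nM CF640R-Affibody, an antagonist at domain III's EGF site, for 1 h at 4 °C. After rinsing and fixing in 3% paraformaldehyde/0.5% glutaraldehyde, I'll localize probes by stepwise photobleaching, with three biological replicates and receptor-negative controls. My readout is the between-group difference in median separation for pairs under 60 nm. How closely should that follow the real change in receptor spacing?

If I imagine getting a wrong answer despite clean negative cells and agreeing replicates, my first suspect is labelling. Those controls can't show whether a fiftyfold excess of 9G8 excludes the Affibody. However, 9G8 binds at the domain II/III junction, apart from the EGF-binding face, and inhibits activation by preventing extension. An antagonist binding domain III doesn't need that extension, so I expect both to bind together. Even a moderate, uniform fall in sparse labelling would mainly reduce the number of pairs without changing their distances. To move the median appreciably, 9G8 would have to hide particular complexes or positions selectively, which seems unlikely. Comparing spot densities and bleaching-step counts in the planned images would reveal a large labelling loss.

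Working back from the final number, I next reach the median itself. It pools adjacent receptors, more distant members of the same complex and some chance neighbours. Longer oligomers could therefore raise it without changing the distance between adjacent receptors, while chance pairs and the 60 nm cutoff would tend to soften a real shift. Reversing the direction would take a large change in background or many pairs crossing the cutoff. With the same cells, trafficking arrested and receptor separations mostly on a scale of ten to a few tens of nanometres, I think some attenuation is much likelier than reversal.

I would expect the difference to follow the real change in typical pair separation reasonably well in these chilled cells, with its direction more reliable than its exact size and little distortion from competition. As a rough guide, shifts of 5 to 10 nm should be interpretable with enough pairs, whereas 1 to 2 nm could reflect domain III reorienting the probe. I would report it as a change in median pairwise separation and show the full distributions, since moving peaks suggest changed geometry and reweighted peaks suggest a changed mixture of oligomers.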